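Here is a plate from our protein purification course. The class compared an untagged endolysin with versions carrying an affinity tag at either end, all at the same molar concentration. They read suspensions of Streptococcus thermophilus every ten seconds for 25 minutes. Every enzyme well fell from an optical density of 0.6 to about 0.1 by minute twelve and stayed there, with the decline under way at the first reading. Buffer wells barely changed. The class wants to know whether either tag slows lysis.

Is 25 minutes enough? Think about when it would not be. A weakened endolysin can leave a suspension cloudy for over an hour and then clear it quickly. If you stop while a trace is still flat or falling, you may mistake a delay for a loss of activity. That calls for three hours or more of recording, with separate values for lag and rate.

Now look at minute twelve. All three proteins have already reached the bottom. We have watched the slowest one finish, so there is no late phase left to wait for, and we can compare slopes in the ordinary way.

Correct each trace for the small drift in the buffer wells. Fit a straight line through several consecutive points in the steepest stretch, and express the decline in optical density units per minute. Then divide each tagged protein's rate by the untagged rate, and judge any difference against the scatter among replicates. Because the decline had begun by the first reading, write down the lag as unresolved. This plate answers the question as it stands.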